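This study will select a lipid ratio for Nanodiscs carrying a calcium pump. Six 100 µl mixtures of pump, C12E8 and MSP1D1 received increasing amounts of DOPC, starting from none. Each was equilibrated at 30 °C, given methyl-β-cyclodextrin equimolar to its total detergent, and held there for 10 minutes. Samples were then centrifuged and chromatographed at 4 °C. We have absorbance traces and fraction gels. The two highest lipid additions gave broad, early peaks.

A hasty analysis would blame the broad peaks on the cold and discard a valid titration. Low temperature does impair disc formation when cyclodextrin is added to a chilled mixture, even with fluid DOPC, probably because lipid exchange lags behind detergent capture. These mixtures, however, were all at 30 °C when it was added and stayed warm long enough to assemble. Only the later purification was cold, which is appropriate. We will therefore interpret the differences as effects of lipid amount in the ordinary way.

We will subtract the baseline from each 280 nm trace and normalise for the amount of pump used and the volume injected. The gels will identify the peak in which pump and scaffold coelute ahead of empty discs. For that peak, we will record height, elution volume and width at half height. Broad, early material at the highest additions will be read as probable lipid excess. We will select the ratio giving the tallest narrow peak, then confirm it in a fresh preparation under the same conditions, including an activity assay.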